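A fly geneticist might assume that larvae of either sex will do for measuring how much wing tissue slow-growing cells hold against normal neighbours. Yet these cells cover more in females, for unknown reasons, so a female-rich sample can mimic a rescue. Any average can move simply because its membership has changed.

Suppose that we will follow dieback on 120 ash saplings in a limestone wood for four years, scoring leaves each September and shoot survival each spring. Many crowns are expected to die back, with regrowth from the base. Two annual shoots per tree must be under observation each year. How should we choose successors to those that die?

Replacement lets the membership drift, and the trend then follows the newcomers. Years here correspond to batches of larvae, and collar sprouts to females. If ordinary mortality stayed at 20% while sprouts that all survived came to fill a quarter of the sample, the pooled figure would drop to 15%, suggesting recovery in a declining stand.

Very vigorous ash shoots can indeed show far less necrosis and mortality, even on the worst trees, although the evidence is limited and the cause unknown. Replace dead shoots with ordinary branch shoots, and dead saplings with symptomatic ones. Record origin and leaf number every year, and analyse shoots with more than 20 leaves as a separate class.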